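It is easy to misread the vortices that appear when acid and base are fed into a shallow well to switch a surfactant on and off. They look like the surfactant's work, but the feeds stir up vortices even when none can form, possibly through density differences.

Light from tagged virus-like delivery particles can mislead too. Particles without the tag can also register, perhaps because their proteins slightly activate the detection enzyme, and blanks of plain medium then inflate the estimate of cargo. In each case, the means of delivery produces some of the result expected from the thing delivered.

Users of our fermentation service may face a question like this one.

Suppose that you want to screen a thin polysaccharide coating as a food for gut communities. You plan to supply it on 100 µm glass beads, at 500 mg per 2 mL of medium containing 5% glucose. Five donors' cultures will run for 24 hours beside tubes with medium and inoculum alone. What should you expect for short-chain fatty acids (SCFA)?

The beads deliver your coating as the feeds and particles deliver theirs, and your control lacks both. SCFA may therefore rise even if the coating is never eaten.

Bare glass can produce a modest increase under these conditions, greater with finer beads. The mechanism is unproven and outside results are mixed, so check before reading a gain as feeding. Send us uncoated beads, washed identically, at your working size and a coarser one, and at several masses from 0 to 500 mg. We will keep glucose equal throughout. Credit the coating only with its gain over bare beads of the same size and mass.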